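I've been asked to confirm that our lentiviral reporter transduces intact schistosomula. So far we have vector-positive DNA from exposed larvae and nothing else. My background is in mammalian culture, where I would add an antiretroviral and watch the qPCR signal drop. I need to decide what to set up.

That habit could make me discard a working vector. In these worms I should anticipate about as much provirus with drug as without, even using a compound that is active as supplied. This isn't widely tested, so an exploratory drug well is reasonable, but it gets no veto.

Instead I'll match active, DNase-treated vector against some kept at 65°C for two hours, and sequence the vector's boundaries with the genome. I need the signal to vanish with heating, and I need host sequence to begin immediately after the long terminal repeat's closing CA.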